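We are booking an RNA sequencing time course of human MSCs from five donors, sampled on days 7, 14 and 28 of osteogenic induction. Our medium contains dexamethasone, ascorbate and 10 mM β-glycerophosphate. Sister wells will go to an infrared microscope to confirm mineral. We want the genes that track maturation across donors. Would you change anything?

Osteoblast transcripts respond to free phosphate itself. Your supplement liberates different amounts depending on donor, stage and time since feeding, so apparent maturation genes could reflect changing exposure.

Replace it with 3 mM sodium phosphate at pH 7.4, and also sequence induced controls lacking added phosphate. Infrared can overlook nonspecific precipitation, so dissolve the sister layers in acid and run colorimetric calcium and phosphate assays. Distrust deposits whose molar Ca/P falls far below 1.63. Published experience is mixed, so pilot this and check that phosphate stays level between feeds.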